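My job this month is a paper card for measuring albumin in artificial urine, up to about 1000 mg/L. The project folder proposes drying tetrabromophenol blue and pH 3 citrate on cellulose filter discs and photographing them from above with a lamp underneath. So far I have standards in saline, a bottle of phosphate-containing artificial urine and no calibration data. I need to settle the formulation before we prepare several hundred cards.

The proposed pH makes sense for a yellow blank in solution, but on paper it could cost me a factor of two or three in slope. I'll begin with 250 mM citrate at pH 4 and 5 mM dye, dried in separate steps.

First I'll calibrate at pH 3, 4 and 5 in triplicate in one sitting, taking red values at 15 minutes. I'll judge slope, linear range and detection limit (3.3 × the intercept's standard deviation / slope magnitude). Blank colour alone won't disqualify anything.

Buffer strength comes next. More citrate can reduce sensitivity, yet the urine's own buffer can overpower too little and give falsely high readings. I must therefore run saline and urine standards side by side. If they disagree, I'll try 500 mM at pH 4, and also 250 mM at pH 3, since this matrix may justify going back down. After a large change in strength I'll recheck pH.

These starting values have little independent confirmation, so recovery from spiked urine will be my final test before making the cards.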